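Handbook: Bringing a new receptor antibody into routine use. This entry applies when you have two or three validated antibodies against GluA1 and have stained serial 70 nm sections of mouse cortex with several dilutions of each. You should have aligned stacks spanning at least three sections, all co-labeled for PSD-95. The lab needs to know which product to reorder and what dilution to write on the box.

1. Normalize each image channel as p = Φ((intensity − mean)/SD), where Φ is the standard normal cumulative distribution. This judges every stain against its own brightness.
2. Multiply probabilities across 0.2 × 0.2 µm and require signal in two successive sections to reject specks.
3. Combine GluA1 and PSD-95 probabilities within 0.2 µm, since both are postsynaptic. Start with a 0.9 threshold, verify it visually, and hold it constant so counts are comparable.
4. Divide detected synapses by volume for density, and by GluA1 puncta for synaptic fraction. These answer different questions.
5. Label the box with a dilution that preserves density, unless diluting improves fraction substantially. Do not hunt for a peak in fraction. A hundredfold dilution can cut density two- to eightfold with little change in fraction, because nonsynaptic puncta vanish along with synaptic ones.
6. Reorder the product with the best fraction, breaking ties by density. Fraction depends relatively little on concentration, although it cannot exclude cross-reactivity.
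7. File both dilution curves. The evidence for flatness is modest, so confirm it for your product.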